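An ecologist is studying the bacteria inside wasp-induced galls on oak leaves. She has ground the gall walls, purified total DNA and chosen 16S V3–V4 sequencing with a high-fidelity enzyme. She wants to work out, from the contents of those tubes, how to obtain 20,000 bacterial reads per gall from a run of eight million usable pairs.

Each extract contains bacterial, chloroplast and mitochondrial small-subunit genes. Call their copy numbers B, C and M, and let c and m be the organelles' overall amplification relative to bacteria. The bacterial read fraction is approximately f = B / (B + cC + mM). Standard primers copy all three, so plentiful organelles make f small.

Polymerases extend poorly from an unpaired 3′ base. Aligning the primers against oak organelles, then ending the reverse primer on a conserved bacterial base that differs in chloroplast, can therefore push c towards zero without a blocker.

This holds only while that base survives. Proofreading enzymes remove unpaired ends, which should send c back up. It follows that she must begin with non-proofreading Taq or put a phosphorothioate bond between the primer's final two nucleotides. One such bond stops editing by Q5, KAPA HiFi and Phusion.

Bacteria sharing the chloroplast base are excluded too. She should query a reference database, permitting no differences in the last five positions, and change approach if important phyla drop out or oak offers no suitable mismatch.

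For amplification, she can adjust a NEBNext recipe to her enzyme: a single PCR with adapter-bearing primers, cycled 30 times through 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, followed by gel purification.

Theory cannot supply f, and laboratories do not all see the same editing behaviour. She must sequence several typical extracts with standard and redesigned primers, counting the three read classes against bacterial and oak references. Surviving chloroplast calls for another look at mismatch, bond and enzyme.

Once suppression is shown, f approaches B / (B + mM), leaving mitochondria as the main competitor and a possible target for blocking. Grapevine galls then provisionally give 30–90% bacteria, but oak may give less.

Finally, R pairs provide R × f bacterial reads, and each sample needs depth D times pooling margin s. Hence N = R × f / (D × s). If her lowest pilot fraction were 0.15, a margin of 1.5 would allow 40 galls.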